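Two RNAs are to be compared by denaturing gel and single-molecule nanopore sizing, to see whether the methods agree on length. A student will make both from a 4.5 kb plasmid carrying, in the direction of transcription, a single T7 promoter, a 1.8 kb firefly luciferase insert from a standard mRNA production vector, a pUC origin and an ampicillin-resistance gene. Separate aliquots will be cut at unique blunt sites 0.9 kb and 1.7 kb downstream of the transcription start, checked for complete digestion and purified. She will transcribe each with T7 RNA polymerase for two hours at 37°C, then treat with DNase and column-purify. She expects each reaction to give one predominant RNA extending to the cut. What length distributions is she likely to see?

The lengths will depend on where the polymerase starts and where it leaves the DNA. With one promoter and one cut, each template is a 4.5 kb linear molecule offering a run of either 0.9 or 1.7 kb. Uncut plasmid could give much longer products, but she is checking digestion, and blunt ends avoid the spurious initiation encouraged by 3′ overhangs.

Could something stop the polymerase early? The origin and resistance gene remain on the template, but neither lies between the promoter and the cut, so any termination signals there are irrelevant. An mRNA production vector may carry a poly(A) tract that causes slippage, or a terminator, but those would follow the luciferase coding sequence. That sequence is about 1.65 kb, so allowing for a leader, both cuts should precede them. What remains is essentially coding sequence from a construct intended for making full-length RNA, where a strong internal stop would defeat the vector's purpose.

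T7 polymerase also makes very short abortive transcripts, which the column should largely remove. It can add a few untemplated nucleotides, negligible at these lengths, or extend RNA that folds back on itself. That extension, along with some breakage, could give shoulders or tails, but it draws on the run-off product and nothing described would favour it becoming dominant.

The two methods could display these minor species differently. Gel staining scales roughly with mass, whereas a nanopore counts captured molecules, so short fragments may be more conspicuous in the nanopore distribution. Folding and variable passage through the pore may also broaden a peak without any true length difference. Template DNA should contribute little after DNase treatment and purification.

She is therefore likely to see one predominant RNA near 0.9 kb in one reaction and one near 1.7 kb in the other, with minor background, and can go ahead as planned.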